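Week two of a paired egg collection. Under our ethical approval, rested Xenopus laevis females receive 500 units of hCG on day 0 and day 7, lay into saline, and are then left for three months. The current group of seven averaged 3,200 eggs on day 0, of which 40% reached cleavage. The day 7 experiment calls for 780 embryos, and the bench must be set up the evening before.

1. Look up each female's day 0 egg count and cleavage proportion, p, scored on about 200 eggs. These anchor the estimate.
2. Assume an equally large clutch on day 7. It is natural to expect depletion, but the ovary retains ample oocytes.
3. Assume cleavage of 0.65 × p, here 26%, because egg quality is likelier to slip than quantity.
4. Divide the target by this proportion. Inseminate 780 / 0.26 = 3,000 eggs, where the day 0 rate would suggest only 1,950. Provide dishes to match, or add females if no eggs would be left over to do this.
5. Fertilise several clutches separately, as any one can fail, and inspect them early so that you can top up.
6. Treat 0.65 as provisional, since the decline is less certain than the maintained yield. Replace it with our ratio of mean day 7 to mean day 0 cleavage after several cycles. Rested females fertilised with the same sperm on day 7 will help expose an off day.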